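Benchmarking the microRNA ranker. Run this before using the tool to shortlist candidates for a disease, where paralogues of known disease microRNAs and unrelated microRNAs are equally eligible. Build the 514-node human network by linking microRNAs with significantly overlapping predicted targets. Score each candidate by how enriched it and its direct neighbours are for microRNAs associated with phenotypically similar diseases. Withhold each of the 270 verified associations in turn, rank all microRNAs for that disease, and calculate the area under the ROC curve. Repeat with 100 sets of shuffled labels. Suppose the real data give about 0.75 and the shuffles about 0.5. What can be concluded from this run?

An area of 0.75 means that a withheld association outranks a randomly chosen comparison microRNA about three times in four. Shuffles near 0.5 show that the procedure does not produce this score from arbitrary labels.

The main concern is that family members share seeds and predicted targets, so a withheld microRNA can be recovered through a relative still labelled with the same or a similar disease. This could account for a substantial part of the performance, and it would undermine a claim about discovering new families. Here, however, paralogues are eligible candidates, and their known relatives will also be available when the tool is used. Recovering them is legitimate prediction, and withholding whole families would test a harder task than the intended one.

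Verified associations also favour well-studied microRNAs, and some presumed negatives are probably undiscovered positives. These effects make the exact figure approximate for future discoveries, but nothing given suggests that they erase so large a margin.

The run supports using the ranker for the stated shortlisting, with moderate, better-than-chance discrimination across candidates that include paralogues. It does not establish the same performance for unrelated microRNAs alone, or imply that 75% of shortlisted candidates will be confirmed.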